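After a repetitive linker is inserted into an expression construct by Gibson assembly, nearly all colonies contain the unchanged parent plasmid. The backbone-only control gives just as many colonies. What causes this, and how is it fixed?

Intact parent plasmid is surviving your backbone preparation, either as PCR template or as uncut vector. It transforms so efficiently that a trace can swamp the assembly, which explains the matching control.

For a PCR backbone, use only 0.1 to 1 ng of template, treat with DpnI for one to two hours at 37 °C, and gel purify. The template must come from a dam-positive strain for DpnI to work. For a digested backbone, cut less DNA for longer, preferably with two enzymes, and gel purify alongside an uncut sample. Transform the cleaned backbone without assembly mix, expecting almost no colonies.

You may be able to rescue the existing assembly by cleaning it up and digesting with an enzyme that cuts the parent but not the desired product.

If the background disappears but correct clones remain rare, look at the insert. Put 20 to 30 bp overlaps in unique flanking sequence, vary the codons across the repeats, and use about a fivefold molar excess for inserts under 200 bp. Very short inserts can be destroyed by the exonuclease, so annealed-oligo ligation or Golden Gate is a better choice for those. Screen by colony PCR across the insertion and sequence positives, since repeats can be lost.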